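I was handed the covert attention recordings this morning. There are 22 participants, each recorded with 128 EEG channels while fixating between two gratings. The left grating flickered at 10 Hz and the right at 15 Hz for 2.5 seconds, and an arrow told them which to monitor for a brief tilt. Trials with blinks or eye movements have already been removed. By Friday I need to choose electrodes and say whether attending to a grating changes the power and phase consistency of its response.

The place where a flicker response is largest need not be the place where attention changes it. My left grating should drive the right posterior scalp best, but its attention effect could sit on the left.

That rules out simply taking the strongest channels. Pooling the cues first would keep the choice from being circular, but I would still be betting that attention only turns up an unchanging pattern. If the pattern spreads, I could miss the difference. Spreading is an untested explanation, I don't know how much sensitivity I would lose, and contralateral gain is possible too. I'll therefore test all 128 channels with cluster-based permutations.

First I'll cut the initial 0.5 seconds, leaving 20 and 30 complete cycles. After detrending and Fourier transforming, I'll use the trial coefficients F to get evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, per channel and condition. Subtracting unattended from attended gives me four maps per person, one for each grating and measure.

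I'll aim for about seven neighbours per channel and make sure they bridge the midline. Then I'll threshold paired t-values at p < .05 and add up connected values of matching sign. For the null distribution, I'll randomly flip whole participant maps 5,000 times and store each run's largest absolute sum. Its 95th percentile would be the cutoff for one test, but with four I'll require cluster p < .0125.

To compare measures, I'll average within clusters, convert power to amplitude, and use (attended − unattended)/(attended + unattended). Each person's channels will come from the other 21 to avoid inflation.

My figure will put attended, unattended and difference maps together. Pure gain should make the difference resemble the response. At 10 Hz I also need to see a narrow peak against adjacent bins, because spontaneous alpha is higher on the attended side. I won't read exact borders or cortical sources into any cluster.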